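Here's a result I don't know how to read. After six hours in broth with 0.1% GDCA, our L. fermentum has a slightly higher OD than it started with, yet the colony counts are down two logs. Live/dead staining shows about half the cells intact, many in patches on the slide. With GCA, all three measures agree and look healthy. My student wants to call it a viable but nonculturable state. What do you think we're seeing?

I think you're seeing clumping plus real killing, with precipitated bile acid possibly propping up the OD. GDCA is more toxic than GCA and comes out of solution more readily as cultures acidify. A clump gives only one colony, dead cells still scatter light, and an intact membrane doesn't prove viability. With half the cells intact, about fifty per clump could explain the remaining gap.

I'd repeat the six-hour point with these checks, alongside GCA:

1. Measure the pH and look for crystals or gel by phase contrast. An OD drop on adjusting to pH 7.5, beyond dilution, suggests precipitate. If your broth is Gifu anaerobic medium, tilt the tube too, since it can gradually set with 0.1% GDCA. Thickening invalidates both OD and counts, so in that case repeat at 0.05% and check that it flows.
2. Wash the cells in phosphate buffer at pH 7.5 with 0.05% Tween 80, vortex with glass beads, confirm dispersal microscopically and plate. A rebound over untreated samples implicates clumping.
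3. Plate on bile-free MRS with 0.05% cysteine, anaerobically for up to five days, and run a most probable number series in broth. Better recovery indicates injured cells.
4. Restain the dispersed cells beside a heat-killed control, since dyes can penetrate clumps poorly.

If counts stay low, report a loss of culturability. Your student would need metabolic activity in dispersed cells, and ideally resuscitation that survivors' regrowth can't explain, to claim a viable but nonculturable state.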